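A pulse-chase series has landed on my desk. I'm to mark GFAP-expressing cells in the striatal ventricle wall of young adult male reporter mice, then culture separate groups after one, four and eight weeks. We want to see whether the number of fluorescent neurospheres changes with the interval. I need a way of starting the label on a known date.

Most people would electroporate GFAP-Cre, since surgery fixes the start date. But in these mice that marks surface cells which produce a few olfactory bulb neurons and no spheres, even after eight weeks. Nestin or CAG promoters would leave me equally empty-handed.

Tamoxifen-induced GFAP-CreERT2 also gives me a start date, and it does label full-sized spheres. I can accept its marking GFAP-positive cells across the whole niche. I'll request hGFAP-CreERT2 Tomato reporter mice, give two gavages at our approved dose, and time all three harvests from induction.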